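A single helix near the tail holds certain proteins in a membrane. People snip it off before a yeast two-hybrid test, since that test detects binding in the nucleus, and real interactions can vanish. Possibly the helix region was a binding surface, or kept the partners lined up.

Now consider mapping antibodies in plasma by soaking them up with one subunit of HIV's envelope. Antibodies to a particular sugar site often stay behind, and that site gets too little credit. Perhaps they favour the three-part envelope, or the subunit's sugars differ. Either field can mistake failure with a fragment for absence of function.

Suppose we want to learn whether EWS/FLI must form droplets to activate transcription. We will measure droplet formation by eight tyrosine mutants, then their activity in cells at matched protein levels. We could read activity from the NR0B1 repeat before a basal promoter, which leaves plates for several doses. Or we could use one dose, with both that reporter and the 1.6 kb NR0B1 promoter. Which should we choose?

Notice that the first option only ever presents a fragment of the target, and fragments lack whatever assistance the rest provides. The repeat is our snipped protein, our lone subunit. If a mutant lost droplets and went dark on it, we might announce that transcription requires droplets, while that mutant was still activating real genes.

So take the second option. An EWS mutant can look almost dead on the isolated repeat and match wild type on the native promoter. Factors bound nearby may make up the deficit, but the evidence is thin and that explanation unproven. Put all eight on both reporters, with wild type, empty vector and an EWS-domain deletion, and plot each reporter against droplet formation separately. Before declaring any mutant inactive, or fully active, deplete endogenous EWS/FLI in Ewing cells and test rescue across many genes, since it may restore only some.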